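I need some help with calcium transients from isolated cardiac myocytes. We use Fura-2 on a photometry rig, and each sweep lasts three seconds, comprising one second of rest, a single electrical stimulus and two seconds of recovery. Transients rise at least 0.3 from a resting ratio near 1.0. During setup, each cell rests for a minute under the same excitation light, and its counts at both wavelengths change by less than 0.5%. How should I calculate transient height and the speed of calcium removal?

You can use each sweep's own resting mean as a fixed baseline. That choice fails when the 340 and 380 signals bleach unequally enough to move the ratio during a recording. The remedy then is to extrapolate an exponential fitted solely before the stimulus and divide its trend away. Your setup minute shows that the ratio moves by about 1% per minute at most. Over three seconds that is roughly 0.0005 ratio units, which is irrelevant to a transient of 0.3.

Here is the plan.

1. Remove the background counts from both channels and compute 340/380.

2. Average the resting second, leaving out samples more than two standard deviations from the mean, and subtract this value.

3. Take the maximum as the height A, occurring at time tp.

4. Fit A·exp[−(t − tp)/τ] to the downstroke. Report 1/τ as the decay rate constant and A/τ as the initial rate of fall.

5. Examine the residuals, especially near the rounded peak, because one exponential only approximates a cardiac transient.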